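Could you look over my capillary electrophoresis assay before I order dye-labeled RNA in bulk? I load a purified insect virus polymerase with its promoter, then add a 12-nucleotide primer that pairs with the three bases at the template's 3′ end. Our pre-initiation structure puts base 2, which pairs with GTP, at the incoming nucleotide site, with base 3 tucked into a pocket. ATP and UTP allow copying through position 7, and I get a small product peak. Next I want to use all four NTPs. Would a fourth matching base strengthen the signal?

Try two matches instead. More pairing stabilizes a free duplex, but your protein has hidden base 3. Your primer already reaches past base 2 in the incoming nucleotide (+1) site, so its peak may disappear when GTP arrives, probably because GTP takes that site and outcompetes it.

1. Order a small batch ending opposite base 2, leaving the rest unchanged. It will be 11 nucleotides long.
2. Run both primers with ATP and UTP, then with GTP added, then with all four. Normalize peak areas to an internal standard so that a poor injection cannot mimic failure.
3. Check the stalled length as primer length plus last position copied minus overlap. Both should give 16 nucleotides.
4. Include a no-primer reaction and a labeled dinucleotide complementary to bases 1 and 2 to check enzyme activity. Unprimed RNA needs its own label to be seen, and GTP can interfere without making any.

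Buy the primer that works in the complete mix. The competition explanation is inferred from limited work on one enzyme, so let this comparison decide.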